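What if a negative control isn't negative? A fluorescent tag alone can kill cells that handle proteins poorly, probably from expression stress. Dividing their survival with a toxic protein by their survival with the tag then conceals how fragile they are.

Similarly, a nature film watched alone in a dim room leaves people somewhat detached, so a procedure meant to induce detachment looks weak beside it. Both references already contain part of the outcome.

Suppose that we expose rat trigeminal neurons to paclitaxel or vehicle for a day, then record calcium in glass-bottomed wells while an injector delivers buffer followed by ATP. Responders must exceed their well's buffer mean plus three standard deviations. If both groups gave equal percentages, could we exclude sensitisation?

Here too the reference is an intervention, whose effects get discounted. The injection, like the film, may stimulate, and like the tag, it may affect only susceptible cells. Oxaliplatin can make human nociceptors respond to buffer. Should paclitaxel do so here, inflated cutoffs could hide extra ATP responders. That is only a suspicion, but check it before accepting a tie.

1. Plot buffer responses by group, looking for large transients after paclitaxel.
2. Fix one ceiling between pooled vehicle-well buffer noise and clear ATP responses. If these overlap heavily, this method is unsuitable.
3. Recount, using the lower of that ceiling and each well's buffer mean plus three standard deviations.
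4. Separately tally buffer responses above the ceiling.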